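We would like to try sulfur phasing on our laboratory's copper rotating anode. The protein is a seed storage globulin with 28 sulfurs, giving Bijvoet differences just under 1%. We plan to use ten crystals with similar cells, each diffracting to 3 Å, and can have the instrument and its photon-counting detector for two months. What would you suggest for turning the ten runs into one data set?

A dim source is the usual objection, but two months gives you ample room to accumulate counts. Counts, however, only cure random error. You are extracting a very small difference from runs that need separate corrections, and any bias remaining after those corrections may stay put as the counts grow.

Each of your crystals will absorb differently as it turns, and what scaling fails to model competes directly with the sulfur signal. The merge could look featureless, leading you to write off the home source.

With synchrotron data, merging software can be the whole difference between finding the sulfurs and missing them, probably through errors of this kind. I only suspect that this carries over to your instrument. Before replacing crystals or extending runs, export all ten unmerged, with matching indexing and separate Friedel mates. Put them through phenix.scale_and_merge for local scaling and anomalous weighting, and through your customary program too. Compare the half-set anomalous correlations, and run SHELXD on each. A successful merge should produce a detached group of high scores, which you can confirm by density modification. Schedule for a multiplicity of several hundred, since 60 or so may well fall short.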